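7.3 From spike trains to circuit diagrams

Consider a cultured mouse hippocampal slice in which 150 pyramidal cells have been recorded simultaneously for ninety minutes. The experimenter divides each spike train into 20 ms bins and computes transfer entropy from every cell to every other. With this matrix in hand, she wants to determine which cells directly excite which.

A high score means predictability, which includes predicting silence. Many leading pairs may therefore be anticorrelated and mostly unconnected, even among pyramidal cells. Split them by the sign of their lagged correlation and discard the negatives before thresholding. Where negatives abound, expect severalfold more connections at equal precision, a larger gain than background removal offers.

A mismatched lag can also make genuine excitation look negative. Given precise timing and varied delays, first scan lags at roughly 1 ms resolution and read each sign at the cross-correlation peak. This combination is untested, so check it against simulated wiring.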